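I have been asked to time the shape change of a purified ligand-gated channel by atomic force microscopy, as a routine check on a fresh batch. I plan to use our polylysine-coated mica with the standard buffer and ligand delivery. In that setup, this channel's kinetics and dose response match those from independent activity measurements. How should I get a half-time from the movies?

A response time measured on mica belongs to the protein together with its surface, buffer and ligand delivery. That can matter a great deal. Rat P2X4 on polylysine can take minutes and high ATP doses to do what it otherwise does in seconds. With an unchecked protein, I would compare coated and uncoated mica before trusting a rate.

My channel, however, is already known to keep its normal kinetics and dose response in this exact setup. That answers the question a surface comparison would ask, and I can take advantage of particles that stay put.

I will record a baseline, deliver the standard dose and mark its arrival as time zero. Using a shape criterion chosen in advance, I will score all the intact particles in each frame and plot the changed fraction against time. The half-time is where the curve passes midway between baseline and plateau. A run without ligand will show whether scanning alone changes anything.

I will use the coated mica as usual and compare that half-time with our established range.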